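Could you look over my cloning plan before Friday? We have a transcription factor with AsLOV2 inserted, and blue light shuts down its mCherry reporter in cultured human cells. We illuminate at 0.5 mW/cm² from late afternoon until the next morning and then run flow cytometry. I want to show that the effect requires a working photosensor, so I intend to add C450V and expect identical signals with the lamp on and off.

Build Q513L first, using full-length phototropin numbering. Blocking the cysteine adduct can leave a strong switch with around a twentyfold overnight response, whereas disrupting the glutamine relay can abolish it. Run Q513L, the parent and the factor without AsLOV2 through your usual night, with and without light. Use untransfected cells as background in (dark − background)/(light − background). Look for a value near one and brightness comparable to the dark parent, because dead protein is also unresponsive. Other groups have had mixed results, so treat this test as essential.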